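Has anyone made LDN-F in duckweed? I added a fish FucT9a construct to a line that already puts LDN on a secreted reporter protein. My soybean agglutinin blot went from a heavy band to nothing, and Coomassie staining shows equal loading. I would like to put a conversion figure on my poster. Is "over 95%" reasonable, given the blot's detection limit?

An antenna without GalNAc is as invisible to this lectin as LDN-F, so your blot supports no percentage. In Nicotiana benthamiana, hybrid FucT9a abolishes binding while making limited LDN-F and substantial fucosylated terminal GlcNAc. Schistosome FucTD and FucTE suppress binding too, but make mostly LDN-F. Duckweed may differ, so check directly.

Take mass spectra of PNGase A-released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Among the surviving antennae, LDN-F weighs 203 Da more than fucosylated GlcNAc. Put each on your poster as an approximate fraction of total glycan signal after treatment.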